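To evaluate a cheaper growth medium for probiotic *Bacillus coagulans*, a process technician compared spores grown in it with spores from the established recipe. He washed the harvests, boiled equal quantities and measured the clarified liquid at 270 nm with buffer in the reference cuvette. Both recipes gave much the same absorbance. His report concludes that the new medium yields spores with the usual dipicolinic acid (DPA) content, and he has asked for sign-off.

These spores came from different media, yet buffer was the only blank. Each recipe may leave its own load of proteins, nucleotides and other UV-absorbing residues. Enough of that material would let a harvest poor in DPA match a good one, with much of its absorbance present before heating.

Such masking is known in DPA-less *Clostridium difficile* mutants. Whether it affects this product is an open question, which the following work should answer before sign-off.

Start with roughly three independent harvests per medium, and count the spores directly, as turbidity per spore may differ. Most importantly, provide an unboiled control from every harvest. Dispense two 1 ml samples of about 2 × 10^7 spores, and place one in boiling water and the other at 37°C for an hour. Centrifuge and read both liquids. List the two A270 values beside the increase caused by boiling. A large initial value with a small increase means that the original comparison cannot be relied on.

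Follow with terbium fluorescence on both liquids. Each test takes 10 µl of sample and 115 µl of Tris-buffered saline, run with and without 800 µM terbium chloride. Allow 15 minutes before reading at 545 nm with excitation at 270 nm. Make DPA standards in that same buffer and stay within their linear range. The content per spore equals (boiled concentration − unboiled concentration) × extract volume / number of spores.

Spike extracts from both recipes with DPA, because phosphate carried over from a medium could suppress fluorescence. With good recovery, the terbium result takes precedence. Appreciable DPA in an unboiled sample would raise a separate concern about leaking or germinating spores.

If the two assays agree across harvests, A270 can serve for routine checks of this strain, medium and washing procedure. For now, the report establishes neither normal nor reduced DPA.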